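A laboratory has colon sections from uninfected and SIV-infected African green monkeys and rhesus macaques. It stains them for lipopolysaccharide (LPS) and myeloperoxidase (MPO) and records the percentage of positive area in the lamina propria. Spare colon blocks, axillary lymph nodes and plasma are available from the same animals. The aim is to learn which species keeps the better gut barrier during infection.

**1. Can the species be ranked by colonic staining?**

No. Healthy green monkeys have more LPS and MPO there than healthy rhesus, and as much as some chronically infected rhesus. Yet their epithelium is intact and their peripheral nodes hold almost no LPS. Local staining reflects uptake, retention and resident cells as well as leakage, so the ranking could come out backwards.

**2. What should be compared instead?**

Compare each infected animal with uninfected animals of its own species. Average 100 × positive area / tissue area over 9–12 fields at 200×, subtract the uninfected mean, and weigh the difference against variation between animals. Published green monkey baselines are limited, so measure your own.

**3. What would establish barrier failure?**

Look for a rise above baseline together with epithelial breaks and distant spread. Stain for claudin-3 and calculate 100 × damaged length / total length. Then stain the axillary nodes for LPS and E. coli, and check plasma LPS. High but stable colonic staining with continuous epithelium and clean nodes indicates local containment.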